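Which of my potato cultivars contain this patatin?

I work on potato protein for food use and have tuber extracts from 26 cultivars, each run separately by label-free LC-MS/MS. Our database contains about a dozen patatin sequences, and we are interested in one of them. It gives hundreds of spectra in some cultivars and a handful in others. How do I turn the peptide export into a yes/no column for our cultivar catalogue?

Most people would filter for two unique peptides, but that could give you false yeses. With so many close relatives, cultivars lacking the gene may still yield several such peptides. Insisting on zero could mean you never record a no.

Instead, keep peptides exclusive to your patatin and map them onto the mature protein. For each cultivar, calculate the percentage covered of all residues those peptides cover anywhere in your dataset. Plot this against the mean count of a fixed, non-overlapping set spanning that region.

Put cutoffs in the gap between groups, ideally guided by a known negative. Strong, nearly complete signal means yes, while faint, patchy signal means probably no. Leave the rest unresolved, or report abundance if there is no gap. Check that an abundant patatin expected in every cultivar stays steady. Validation of this approach is limited, so sequence a few cultivars.

If you later pool cultivars with tandem mass tags, even negatives can look fully covered. Compare intensities with known negatives in that batch and confirm independently.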